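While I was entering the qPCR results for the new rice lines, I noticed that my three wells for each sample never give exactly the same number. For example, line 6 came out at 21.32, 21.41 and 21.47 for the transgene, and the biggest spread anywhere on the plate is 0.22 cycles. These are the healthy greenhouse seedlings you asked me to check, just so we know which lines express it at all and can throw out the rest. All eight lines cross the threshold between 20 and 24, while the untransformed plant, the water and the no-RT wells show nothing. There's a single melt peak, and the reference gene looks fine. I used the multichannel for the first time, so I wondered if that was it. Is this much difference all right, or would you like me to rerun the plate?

That much difference is completely normal, and there's no need to rerun the plate. Replicate wells never match exactly, and a spread of up to about 0.3 cycles is good, so your multichannel pipetting was fine.

With clean controls, a single melt peak and a good reference gene, you can call all eight lines expressers. Enter the mean of the three wells for each, save the individual values, and keep all eight lines.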